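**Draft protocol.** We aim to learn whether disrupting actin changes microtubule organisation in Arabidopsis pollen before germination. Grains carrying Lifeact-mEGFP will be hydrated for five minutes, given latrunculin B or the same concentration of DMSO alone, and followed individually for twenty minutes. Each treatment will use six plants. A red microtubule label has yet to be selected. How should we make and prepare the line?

**Comments.** Solvent effects would be most reviewers' first concern, and the matched DMSO treatment already accounts for them.

More depends on the open choice, because you will measure a change through a reporter whose baseline in this cell is unknown. If a reporter cannot display the undisturbed structure, treated and untreated samples look alike whatever happens to it. Tagged tubulin, the habitual choice from somatic cells, could give smooth red fluorescence in both groups, suggesting that actin has no influence or that there is no array to influence.

In Arabidopsis grains, even pollen-expressed tubulins can remain largely diffuse once tagged, and EB1 fusions can also fail. Why is unresolved, and the record across labs is uneven, so inspect untreated grains before committing to any marker. A MAP4 microtubule-binding domain (MBD) can label both grains and tubes, and is the best starting point.

1. Assemble LAT52::mCherry-MBD in pCAMBIA1300, with mCherry at the N-terminus. Verify the domain's source before ordering, as the conventional one is mammalian but the pollen version has been described as Arabidopsis-derived.
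2. Transform wild type, choose a moderate expresser, cross in Lifeact-mEGFP and make both homozygous.
3. Compare grains and tubes with anti-β-tubulin staining of wild type, rejecting over-bundled lines.
4. Establish that germination, tube growth and fertility are normal.
5. Require visible filaments at five minutes before starting the latrunculin experiment.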